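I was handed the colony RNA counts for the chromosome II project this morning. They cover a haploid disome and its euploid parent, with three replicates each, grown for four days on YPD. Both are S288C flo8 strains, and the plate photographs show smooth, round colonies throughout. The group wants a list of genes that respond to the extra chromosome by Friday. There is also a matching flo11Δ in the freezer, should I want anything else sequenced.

Do I need to account for colony shape? I would if a fluffy parent had turned smooth on gaining the chromosome. In that case flo11Δ alone could mislead me, since it changes many genes beyond those that follow shape and can resemble any aneuploid that turns FLO11 down. I would want something like cis3Δ, which can be smooth with FLO11 still expressed.

But this parent is already smooth, and its flo8 defect leaves FLO11 essentially off. The disome had no structure to lose. Another smooth strain would explain nothing, so the deletion can stay in the freezer.

I'll run the standard comparison. After checking replicate agreement, I'll normalize on genes outside chromosome II and estimate log2 fold changes for disome over parent. For genes on II, I'll subtract one to see departures from the expected doubling, keeping the unadjusted values in a separate column. Then I'll apply our usual false discovery cutoff and send the list as the response to disomy II in this background.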